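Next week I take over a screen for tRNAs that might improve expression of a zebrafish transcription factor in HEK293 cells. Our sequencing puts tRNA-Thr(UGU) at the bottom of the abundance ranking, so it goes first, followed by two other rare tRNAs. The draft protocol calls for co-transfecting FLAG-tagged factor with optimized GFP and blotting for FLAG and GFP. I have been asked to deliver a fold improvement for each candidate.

I must add a total protein stain and use it as my denominator. With FLAG signal F and lane protein P, the number I report at dose d will be [F(d)/P(d)] / [F(0)/P(0)].

Using FLAG over GFP could make me pick the wrong winner. I expect tRNA-Thr(UGU) to push GFP up in these cells, although optimization has left it almost none of the matching codon. Suppose that tRNA quadrupled the factor and doubled GFP, while another tripled the factor and left GFP alone. The ratio would favor the weaker candidate.

I cannot predict GFP's behavior with the other two. The evidence is limited to one tRNA in one cell line, and rarity alone does not mean that GFP will respond. I will therefore calculate its fold change per total protein for every candidate, including in wells without the factor.

Each tRNA gets its own titration, since pooled tRNA genes may compete for expression. I will repeat the transfections independently to average out delivery, and measure plasmid uptake if one series seems consistently off.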